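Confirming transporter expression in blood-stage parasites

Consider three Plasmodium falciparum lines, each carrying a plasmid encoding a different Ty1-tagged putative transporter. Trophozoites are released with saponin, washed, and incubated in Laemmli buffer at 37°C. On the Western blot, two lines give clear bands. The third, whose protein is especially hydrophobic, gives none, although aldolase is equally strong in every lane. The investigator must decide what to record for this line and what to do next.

The correct entry is "expression unconfirmed", and the next experiment is a blot of material kept at room temperature. Although gentler than boiling, 37°C can still abolish the signal from a very hydrophobic protein. Neither soluble aldolase nor the other transporters exclude this, because sensitivity differs between proteins.

Begin with a fresh pellet, as the presumed cause, aggregation, may be irreversible. Reduce viscosity with DNase I, then add one volume of room-temperature 2× Laemmli buffer to reach 2% SDS and 5% β-mercaptoethanol. Divide the lysate and hold the portions at room temperature and 37°C, respectively, for about 45 minutes. Compare equal loads alongside similarly prepared untagged parasites, including a long exposure. Adopt the treatment giving the clearest specific band, which may run about 20–25% below the predicted mass.

The evidence for such rescue is narrow, and its frequency is unknown. The paired lanes test it directly and belong on the first blot of any similar protein. If both remain empty, proceed to immunofluorescence, alternative extraction or transfer conditions, and verification of construct and transcript.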